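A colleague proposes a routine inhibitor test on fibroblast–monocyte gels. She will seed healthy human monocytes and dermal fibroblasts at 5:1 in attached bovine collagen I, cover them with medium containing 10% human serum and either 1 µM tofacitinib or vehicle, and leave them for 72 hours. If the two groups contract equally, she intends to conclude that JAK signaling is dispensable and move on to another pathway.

Dosing once at seeding is standard practice, but it assumes that an early dose does at least as well as a later one, which is untrue here. Her treated gels will still contract strongly, whereas the same concentration added at 24 hours strongly inhibits contraction.

She should run both addition times with matched vehicles, check viability, and require evidence of phospho-STAT3 suppression before accepting any negative. Her next pathway deserves both times too, since the TGF-β receptor inhibitor SB-505124 is effective at seeding and ineffective a day later.

Why would giving tofacitinib sooner make it work less well? Nobody knows yet. Loss of drug activity, altered monocyte differentiation and compensatory signaling are all possibilities. A late role for JAK is not a sufficient answer, because an early dose that stayed active should block that as well.

The design can be fixed without knowing the mechanism. She should go ahead once the 24-hour arm is added, and make it her main test of tofacitinib.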